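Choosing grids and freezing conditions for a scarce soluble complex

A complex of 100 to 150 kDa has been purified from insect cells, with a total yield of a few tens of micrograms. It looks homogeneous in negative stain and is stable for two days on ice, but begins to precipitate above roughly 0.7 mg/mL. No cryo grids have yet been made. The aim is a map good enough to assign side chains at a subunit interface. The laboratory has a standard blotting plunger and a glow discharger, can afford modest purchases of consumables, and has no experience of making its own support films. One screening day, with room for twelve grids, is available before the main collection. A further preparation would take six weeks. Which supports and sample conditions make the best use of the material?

My first choice would be commercial holey grids with a continuous 2 nm carbon film, such as Quantifoil R1.2/1.3. Adsorption concentrates the particles, allowing work well below the precipitation limit. Carbon costs contrast at this size, so also buy a few ready-made graphene oxide grids and include unsupported ice for comparison.

1. Book the microscope first and freeze within the two-day stability window. If the material is already ageing, freeze now, since grids keep in liquid nitrogen. Rehearse blotting with a cheap protein.
2. Use the existing buffer with little or no glycerol, stay at or below 0.5 mg/mL, and spin before use.
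3. Make five carbon grids spanning 0.02 to 0.15 mg/mL. Glow discharge gently, for about 10 seconds at 10 to 15 mA, apply 3 µL, wait 30 seconds and blot for 3 to 4 seconds at 4 °C and near 100% humidity.
4. Make four graphene oxide grids at 0.05 and 0.15 mg/mL, with two blot times. Follow the supplier's handling advice, as ordinary glow discharge can destroy the film.
5. Make three glow-discharged holey gold grids at 0.5 mg/mL, varying the blot time. A second application after blotting can increase particle numbers on one. If you can get it in time, include 200 µM of a cryo-EM additive peptide (21 residues, lysine-rich, resembling the cyclin B1 amino terminus) on another. It can ease preferred orientation without the extra protein that detergents often need. It is unproven beyond small kinase-cyclin complexes, so compare with a peptide-free grid.

This consumes roughly 7 to 10 µg. Use some of the remainder for duplicates in the same session, and snap-freeze small aliquots, checking one by negative stain after thawing.

On the screening day, look for intact, separated particles in thin ice, then collect about 500 movies from each of the best two or three grids. Choose by secondary-structure detail in the 2D classes, and by broad angular coverage and unstreaked density in a quick 3D refinement. Unsupported ice wins if well populated with varied views, and graphene oxide is preferable to carbon if coverage is good. Recover the winning grids for the main collection, since duplicates can differ.

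If views are limited, combine supports or tilt by 30 degrees, though tilting only partly restores coverage. If the complex dissociates, try mild BS3 crosslinking on a reserved aliquot.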